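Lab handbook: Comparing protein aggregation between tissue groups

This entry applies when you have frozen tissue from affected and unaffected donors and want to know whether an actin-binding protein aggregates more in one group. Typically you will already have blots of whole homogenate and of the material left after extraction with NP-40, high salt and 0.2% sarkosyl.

1. Withhold judgment on that pellet. It may mainly contain functional, actin-bound protein, so its signal can fall while aggregation rises.
2. Extract more homogenate harshly to strip away actin. Working cold and keeping each pellet, use 0.5% Triton twice, 1.6 M sucrose with Triton twice, 1 M NaCl with DNase for 16 hours, salt alone, and 0.5% sarkosyl twice.
3. Confirm that actin is undetectable and a known aggregate survives. Both checks matter, because mild pellets also retain aggregates.
4. Compare groups using this validated pellet.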